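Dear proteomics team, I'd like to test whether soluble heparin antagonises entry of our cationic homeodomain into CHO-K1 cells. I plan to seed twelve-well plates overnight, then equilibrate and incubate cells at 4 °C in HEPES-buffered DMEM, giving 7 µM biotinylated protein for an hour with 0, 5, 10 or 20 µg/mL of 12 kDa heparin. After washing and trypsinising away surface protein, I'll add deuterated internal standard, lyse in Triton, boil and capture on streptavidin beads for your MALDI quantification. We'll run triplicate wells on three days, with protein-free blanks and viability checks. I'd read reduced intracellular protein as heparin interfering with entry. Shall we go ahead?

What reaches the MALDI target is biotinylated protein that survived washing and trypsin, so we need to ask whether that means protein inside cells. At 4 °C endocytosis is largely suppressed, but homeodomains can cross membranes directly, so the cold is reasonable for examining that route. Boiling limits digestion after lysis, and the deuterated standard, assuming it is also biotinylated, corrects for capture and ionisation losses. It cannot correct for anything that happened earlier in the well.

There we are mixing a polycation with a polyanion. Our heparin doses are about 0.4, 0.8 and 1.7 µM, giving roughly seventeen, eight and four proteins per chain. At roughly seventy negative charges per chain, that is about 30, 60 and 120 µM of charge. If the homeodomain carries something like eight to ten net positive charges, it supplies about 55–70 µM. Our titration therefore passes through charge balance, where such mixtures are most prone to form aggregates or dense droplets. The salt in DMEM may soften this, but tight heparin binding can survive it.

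If such particles form, could they lead us to the wrong conclusion? The serious case would be one in which they carry protein into the cell. At 37 °C, cells could endocytose large complexes loaded with protein, so low doses of a long heparin might raise the signal even while competing with the cell surface, though results on this differ between labs. Trypsin would not remove that material. Our cells, however, are equilibrated at 4 °C before dosing and stay cold for the hour, so that route is shut. What remains is direct passage across the membrane, which a large aggregate is very unlikely to manage.

Protein held by heparin, whether in a small complex or a particle that washes away, has been kept from entering, and that falls within the interference we mean to test. Any deposit must survive both washing and trypsin to be counted, and it would then tend to hide a decrease rather than create one.

I would go ahead as planned, with 0, 5, 10 and 20 µg/mL heparin, and read reduced intracellular protein as interference with entry at 4 °C.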